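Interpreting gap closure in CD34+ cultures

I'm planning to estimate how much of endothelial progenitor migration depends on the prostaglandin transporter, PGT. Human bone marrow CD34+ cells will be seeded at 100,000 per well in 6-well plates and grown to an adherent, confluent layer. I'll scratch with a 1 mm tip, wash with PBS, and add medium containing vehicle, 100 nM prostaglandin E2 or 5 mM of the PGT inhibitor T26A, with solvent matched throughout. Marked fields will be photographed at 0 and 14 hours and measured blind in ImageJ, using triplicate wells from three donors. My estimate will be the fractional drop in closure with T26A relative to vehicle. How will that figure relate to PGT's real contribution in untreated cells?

Your figure will probably overstate PGT's contribution, perhaps greatly, because 5 mM T26A is far too much to act selectively.

T26A inhibits PGT at submicromolar to low micromolar concentrations, so your dose is roughly a thousand times what is needed, or more. Once the transporter is blocked, extra compound adds only other effects. A hydrophobic molecule at millimolar levels is likely to precipitate, disturb membranes and affect unrelated proteins. Over 14 hours, cells that round up, detach or die will fail to close the gap whether or not they use PGT. Closure could fall almost to zero even if the transporter contributed little.

Matched solvent accounts only for the solvent's effects, and blinding and three donors would simply measure the same bias reliably. The prostaglandin E2 arm shows whether the cells respond to that signal, but it says nothing about the inhibitor's specificity.

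First check whether 5 mM is a unit error for 5 µM. Then run a dose series, roughly 0.1 to 20 µM, measuring prostaglandin uptake, viability and attachment alongside closure. Use the lowest dose that blocks uptake while leaving the cells healthy, and confirm the result with PGT knockdown. If T26A slows closure further in cells already well depleted of PGT, that extra effect is probably off target. Agreement between selective inhibition and knockdown would give you a defensible estimate.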